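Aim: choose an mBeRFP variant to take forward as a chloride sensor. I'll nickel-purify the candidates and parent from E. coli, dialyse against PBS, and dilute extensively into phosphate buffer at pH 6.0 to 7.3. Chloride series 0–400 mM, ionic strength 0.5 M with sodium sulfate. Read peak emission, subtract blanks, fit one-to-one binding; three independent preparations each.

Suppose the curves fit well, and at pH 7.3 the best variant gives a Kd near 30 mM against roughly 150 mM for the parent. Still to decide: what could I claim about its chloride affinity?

The comparison is well matched. Variant and parent share the same preparation, buffer and pH, and sodium sulfate holds ionic strength constant, so the response is not simply a general salt effect. Three independent preparations will show how reproducible each fit is.

PBS contains about 140 mM chloride, so the nominal zero carries a little over from dialysis. At a 100-fold dilution, for example, that is roughly 1.4 mM, and it is less with further dilution. This is small beside a Kd of 30 mM, is shared by both proteins, and cannot create a fivefold difference.

The titration range is adequate. At 400 mM, one-to-one binding gives about 93% occupancy for the variant and 73% for the parent. The parent's plateau is therefore more extrapolated and its Kd less precise, but the two are clearly separated. Chloride binding in fluorescent proteins is often coupled to protonation, so I'll quote each value as an apparent Kd with its pH and the spread between preparations.

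I can claim that the purified variant binds chloride about five times more tightly than the parent, with an apparent Kd near 30 mM against roughly 150 mM, at pH 7.3 and 0.5 M ionic strength. That puts its response in a useful range for intracellular chloride and makes it the one to take forward.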